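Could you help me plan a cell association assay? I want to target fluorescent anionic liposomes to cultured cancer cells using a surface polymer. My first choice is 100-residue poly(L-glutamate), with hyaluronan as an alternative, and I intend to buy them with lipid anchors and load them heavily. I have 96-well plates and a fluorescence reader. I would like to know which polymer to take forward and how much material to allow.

Treat each combination of polymer and attachment as a separate candidate, and judge it against bare liposomes. Comparing only your two grafts would hide whether either improves on no coating.

Dense end-grafted poly(L-glutamate) lowers association about tenfold in an ovarian cancer line, yet the same polymer layered over poly(L-arginine) raises it about tenfold above bare. In different cells or at lower graft density, allow for a loss of unknown size. Hyaluronan deserves its own test, because its lipid-anchored form raises uptake in liver cancer cells rich in CD44, though not in those with little.

1. Prepare bare liposomes and both grafts. Keep the poly(L-glutamate) graft at or below about 0.15 weight equivalents of polymer to lipid, since discs or micelles are reported above that.
2. Prepare a layered version by adsorbing poly(L-arginine) onto anionic liposomes, followed by your poly(L-glutamate).
3. Give your cells each preparation at 1 µg/mL lipid for 4 hours. Include untreated cells and wells containing particles without cells.
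4. Wash and read. Use those controls to subtract cellular fluorescence and signal from particles stuck to the plastic.
5. Divide each net signal by that preparation's fluorescence per unit lipid, then compare it with bare.
6. If a coating equals or exceeds bare, allow no additional lipid. If it falls well short, test 3, 10 and 20 times the dose, which may or may not close the gap. A tentative tenfold allowance applies only to dense poly(L-glutamate) grafts.
7. Retain a weak graft only if it is necessary, gives signal proportional to dose and leaves cells viable. Otherwise, move to bare or layered particles.

Report the result as binding plus uptake, since layered particles tend to sit on the surface. For your poly(L-glutamate) arm, buy the free polymer and poly(L-arginine), and make layering the default.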